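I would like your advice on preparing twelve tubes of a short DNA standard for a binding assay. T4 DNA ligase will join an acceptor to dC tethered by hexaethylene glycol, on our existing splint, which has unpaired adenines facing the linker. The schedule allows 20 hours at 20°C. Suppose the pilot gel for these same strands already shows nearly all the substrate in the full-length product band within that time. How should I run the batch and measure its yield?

Keep your splint and repeat the pilot conditions. The design to worry about is a long adenine run opposite this tether, which can almost abolish joining. Six adenines, for instance, give roughly 10 to 40 times less product than six thymidines. That problem shows itself as a weak product band. The gel you describe shows nearly complete ligation within your own schedule, so a thymidine splint would have almost no yield left to recover.

1. Use the same stocks of substrate, acceptor and splint as in the pilot, and make one master mix so that all twelve tubes are alike.

2. Carry over the pilot's concentrations. For reference, the normal recipe for this junction is 3.3 µM phosphorylated substrate, 1.25 equivalents each of splint and acceptor, and 4 µM ligase, with ATP at or below 33 µM. Take care not to substitute a general-purpose buffer when making the larger volume, because 1 mM ATP reduces yield and leaves adenylated intermediate.

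3. Prepare one small extra reaction in which the splint mismatches the tethered dC. This is the routine check that product formation relies on correct pairing, and it can run alongside the batch.

4. Incubate everything at 20°C for the full 20 hours. Your evidence supports that schedule, so there is no reason to shorten it.

5. Load a sample from each tube on a denaturing gel, with the control and some unligated substrate in neighbouring lanes.

6. Measure the product, the remaining substrate, and any adenylate lying about one nucleotide above substrate. Report product as a percentage of all three, then pool the tubes and purify the standard as you normally would.

There is no redesign to wait for, so make the whole batch on the adenine splint you already own.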